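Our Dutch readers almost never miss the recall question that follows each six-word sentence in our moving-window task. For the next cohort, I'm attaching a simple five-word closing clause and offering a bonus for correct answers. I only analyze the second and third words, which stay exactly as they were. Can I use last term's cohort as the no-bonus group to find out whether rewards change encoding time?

No. Run bonus and no-bonus groups together, assign people randomly, and give both the eleven-word sentences.

Longer sentences can make identical early words about 25% quicker to read, even though the extra clause comes later and every trial tests memory. Using last term's baseline could therefore conceal a slowdown caused by the bonus, or make rewards seem to encourage rushing.

Evidence for that size is limited. To measure it in your materials, also randomize some readers to six-word sentences without a bonus, and compare the two unrewarded groups.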